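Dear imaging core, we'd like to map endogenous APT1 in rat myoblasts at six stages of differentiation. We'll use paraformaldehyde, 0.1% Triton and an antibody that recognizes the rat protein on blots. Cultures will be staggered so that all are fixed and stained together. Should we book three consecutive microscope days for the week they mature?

Batch variation would be the usual worry in a time course, but staining everything together takes care of that.

The booking does assume that your probe can get to its target after crosslinking. A site pressed against something else gives no signal, however much protein is present. In flow cytometry, an antibody to the protease ADAM10 almost loses sight of it on dying cells, probably because its site tips against the membrane. If APT1's site is similarly inaccessible, you could spend three days recording background and conclude that myoblasts have little of it.

In human lines, Triton staining can miss endogenous APT1, and denaturing retrieval can bring out a largely mitochondrial signal. Experience elsewhere is uneven, and for rat cells this is only a suspicion, so book a short pilot first. On half the coverslips, replace Triton with 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then heat at 95°C for five and wash well. Include knockdown cells in both arms, and check attachment and TOM20 staining. Don't judge by resemblance to published Golgi and plasma membrane images, which seem to reflect fluorescent tags. Reserve the three days once one treatment gives a signal that knockdown removes.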